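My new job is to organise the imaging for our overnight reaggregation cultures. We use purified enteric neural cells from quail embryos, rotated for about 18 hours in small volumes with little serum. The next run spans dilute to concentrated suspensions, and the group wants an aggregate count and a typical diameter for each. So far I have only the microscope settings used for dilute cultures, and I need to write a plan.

I am tempted to reuse those settings, since the aggregates limit their own growth. That does not guarantee one size, though. Beyond about half a million cells/ml, I should anticipate shrinking diameters and counts that outrun input. With little division and unchanged incorporation and packing, twice the cells in aggregates of half the volume would mean four times the count. The threshold is thinly documented, so I will try both extremes first. I will test 20× phase contrast on the concentrated sample, take enough fields to size 50 aggregates in the dilute one and tile whole samples for totals.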